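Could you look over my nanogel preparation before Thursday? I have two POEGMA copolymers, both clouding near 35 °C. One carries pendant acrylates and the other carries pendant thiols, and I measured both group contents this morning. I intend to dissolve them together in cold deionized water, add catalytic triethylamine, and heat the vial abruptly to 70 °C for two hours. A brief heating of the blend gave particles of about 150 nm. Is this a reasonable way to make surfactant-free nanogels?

Yes, go ahead in water. Aqueous heating causes trouble when the crosslinker is a small, separate dithiol, which probably stays largely in the water as the chains collapse. That case calls for dripping polymer, dithiol and amine together from THF into hot water. Your thiols are attached to a polymer that collapses at the same temperature as its partner, so both reactive groups should enter the particles together.

Start at one thiol per acrylate. The mass of thiol polymer equals the mass of acrylate polymer multiplied by its acrylate content, divided by the thiol content, with both contents in mmol per gram. Dissolve each separately in cold, degassed water, keeping the solutions dilute and free of salt. Combine them, add the amine, and heat promptly to limit reaction before the particles form.

After the two hours, record size and scattering intensity while hot, at 15 °C, and after reheating. Reversible swelling confirms crosslinking. If scattering falls to background in the cold, check for thiol oxidation and adjust the ratio or catalyst loading.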